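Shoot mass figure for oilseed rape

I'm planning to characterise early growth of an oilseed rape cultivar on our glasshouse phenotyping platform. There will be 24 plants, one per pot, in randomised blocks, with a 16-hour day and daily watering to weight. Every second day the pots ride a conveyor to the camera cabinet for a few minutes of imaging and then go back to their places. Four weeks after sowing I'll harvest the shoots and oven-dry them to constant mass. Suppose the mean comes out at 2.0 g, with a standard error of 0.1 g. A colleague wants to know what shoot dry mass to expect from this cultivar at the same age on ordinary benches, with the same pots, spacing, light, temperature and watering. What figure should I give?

On a conveyor platform, plants spend nearly all their time standing in the glasshouse, and their dry mass reflects the light, temperature, water and root space they have there. Your colleague will match those conditions, so the remaining difference is the trip to the camera.

Movement could matter in principle, because plants that are repeatedly brushed, bent or shaken can become shorter and sometimes lighter. An appreciable loss of mass generally takes fairly vigorous or frequent stimulation, or actual damage to leaves. Your plants will make at most 14 trips, some before they have even emerged, and they are carried by the pot with two days between rides. Young oilseed rape is also a low rosette, with little stem to sway. That is mild disturbance, comparable to routine handling and fan draughts on an ordinary bench, and any effect should be small beside your sampling uncertainty. The time in the cabinet is negligible too, since five minutes out of 32 hours of light is roughly 0.3%.

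Give your colleague 2.0 g of dry shoot per plant at four weeks after sowing, with no adjustment for the platform. With 24 plants and a standard error of 0.1 g, the 95% confidence interval for the mean is about 1.8 to 2.2 g. Individual plants will vary more widely, with a standard deviation of about 0.5 g.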